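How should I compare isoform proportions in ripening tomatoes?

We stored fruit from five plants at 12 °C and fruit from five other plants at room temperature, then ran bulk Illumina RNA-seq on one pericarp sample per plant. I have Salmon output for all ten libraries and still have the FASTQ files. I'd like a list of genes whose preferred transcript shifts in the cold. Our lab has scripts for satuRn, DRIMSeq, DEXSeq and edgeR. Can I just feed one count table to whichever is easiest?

Use edgeR's diffSplice, and match the table to the package. Short reads often fit several isoforms, which makes estimated counts unusually noisy. Dividing each transcript by its quantification overdispersion restores roughly negative binomial behavior.

That helps edgeR, limma and DEXSeq's gene tests, though DEXSeq's transcript tests stay too liberal. **Give satuRn raw estimates**, because division pushes false hits up its ranking. With five plants per group, expect its recommended empirical P-values to find little anyway. DRIMSeq makes too many false discoveries with either input.

1. Install at least edgeR 4.6 and limma 3.64, and avoid the older diffSpliceDGE. If your Salmon runs lack Gibbs or bootstrap resamples, rerun with `--numGibbsSamples 100`.
2. Run `catch <- catchSalmon(paths)`, then `divided <- catch$counts / catch$annotation$Overdispersion`.
3. Build a DGEList from `divided`, with a GeneID annotation column. Only then apply filterByExpr and normLibSizes. Looser filtering can add hits, but they are less reliable.
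4. Set `design <- model.matrix(~ storage)` and `fit <- glmQLFit(y, design)`. If you need random blocks or sample weights, use voomLmFit, whose transcript tests can be slightly liberal.
5. Run `diffSplice(fit, coef = 2, geneid = "GeneID")`. This compares each transcript's log-fold-change with those of the gene's other transcripts.
6. Rank with topSplice, using t-tests for transcripts. For genes, Simes P-values favor one standout isoform, and F-tests favor several changing together.

This advice rests on the diffSplice developers' mouse-based simulations, which did not cover highly variable samples or unannotated transcripts. Other labs report mixed results, so check it on your fruit. Plot biological coefficient of variation against abundance before and after dividing. Ambiguous transcripts should rejoin the trend, and the prior degrees of freedom should rise. Histograms of the t-test and F-test P-values should be flat except near zero.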